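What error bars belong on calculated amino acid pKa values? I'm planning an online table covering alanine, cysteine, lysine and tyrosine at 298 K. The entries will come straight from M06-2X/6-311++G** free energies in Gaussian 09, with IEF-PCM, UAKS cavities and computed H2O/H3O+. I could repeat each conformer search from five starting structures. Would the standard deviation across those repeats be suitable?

Best answer: All five repeats would inherit one approximation, namely that a charged molecule can be contained within a fixed solvent boundary. Real electron density overruns that boundary, most of all in negatively charged regions. If the model's allowance for this is off, it is off in every repeat, and their agreement cannot reveal it.

For your table, this concerns every step involving an anion or zwitterion. IEF-PCM with UAKS can overshoot pKa by around two units, with the handling of escaped density probably partly responsible. Readers could see narrow bars around values that are consistently too high.

Reduce that bias before assigning uncertainties. Switch the single points to D-PCM with explicit compensation, which is worth about 0.5–1 unit in root-mean-square error. Use `SCRF=(DPCM,Solvent=Water,G03Defaults,Read)` and supply `Radii=UAKS`, `Alpha=1.2`, `Surface=SES` and `ICOMP=4`, for the reference pair as well. Leave your basis alone. Verify in the output that compensation was applied, since changing the solver without it gains you nothing.

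Then base the bars on disagreement with known values, listing signed errors by group. Expect root-mean-square errors a little above one unit for backbone carboxyls, a little below two for amino groups and near three for side chains. Flag tyrosine's side chain separately, as it tends to remain several units too high.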